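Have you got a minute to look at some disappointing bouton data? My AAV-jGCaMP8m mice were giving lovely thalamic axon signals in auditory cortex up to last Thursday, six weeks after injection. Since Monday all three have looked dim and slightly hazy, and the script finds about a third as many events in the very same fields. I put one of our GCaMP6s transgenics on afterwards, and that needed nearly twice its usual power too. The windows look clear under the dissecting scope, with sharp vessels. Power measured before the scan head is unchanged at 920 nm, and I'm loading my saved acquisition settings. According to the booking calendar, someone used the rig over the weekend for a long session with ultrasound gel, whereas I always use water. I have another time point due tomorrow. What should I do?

My best bet is dried ultrasound gel on the objective's front lens. A film there scatters light and spoils the focus, which would explain dim, hazy images across different mice and indicators. Your transgenic points firmly to the rig, and the missing events have probably just dropped below the noise.

I'd work through this today:

1. Remove the objective and inspect the front under the dissecting scope with angled light. Soften any residue for several minutes with lens tissue soaked in distilled water, then wipe gently with fresh tissue, repeating as needed. Finish with a manufacturer-approved solvent, and never scrape or rub it dry.
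2. Check the correction collar, if there is one. It may have been turned for the weekend's preparation, and saved settings won't restore it.
3. Measure power after the objective and compare it with any earlier record, since your current reading misses downstream losses. Ask the weekend user whether they touched the beam expander, dichroic, filters or dispersion compensation. Poor compensation can cut signal badly at unchanged power.
4. Image the transgenic at its old power after each change. If brightness and sharpness return, you're ready. Otherwise, try another objective on beads or pollen. A good image implicates your objective, which needs servicing if liquid has got inside. If both are poor, ask the rig manager to check alignment, laser pulses and detectors.

Tomorrow, compare a familiar field with last Thursday's mean image at matched power before collecting. If the rig is still poor, slipping a day or two is usually better than doubling the power and risking the axons. If the date is fixed, use a comparable rig and record the change.

Flag everything since Monday and leave it out of event rate comparisons, because rescaling won't recover missed events. Once things are fixed, save a reference image of a pollen slide at known settings for a quick check before each session.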